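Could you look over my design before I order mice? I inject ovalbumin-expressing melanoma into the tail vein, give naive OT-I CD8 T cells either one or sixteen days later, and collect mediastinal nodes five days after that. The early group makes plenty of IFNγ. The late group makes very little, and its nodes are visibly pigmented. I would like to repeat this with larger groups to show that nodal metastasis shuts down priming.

Larger groups won't separate metastasis from time since injection. Your early response is probably an artifact of dying injected cells activating antigen-presenting cells. Within about a week, expect small lung nodules to activate naive cells yet generate few IFNγ producers, even in tumor-free nodes.

1. Most importantly, add a transfer into mice with established nodules before invasion, around day 7. Keep day 1 as a positive control, and include unchallenged recipients.
2. Add a stable, noninvasive line, since aggressive melanoma can reach nodes during the assay.
3. Check nodes on transfer and harvest days by quantitative PCR for a tumor transcript, calibrated with unchallenged and tumor-spiked nodes. Confirm by culture outgrowth.
4. Stain CD69 at 24 hours. In parallel mice, measure dye dilution and IFNγ five days after transfer, following five hours of peptide restimulation.

Normal CD69 and division with little IFNγ in clean nodes would show that the defect needs no invasion. The same pattern with the stable line would make progressive growth unnecessary too. Findings vary among laboratories and antigens, so pilot these groups before scaling up.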